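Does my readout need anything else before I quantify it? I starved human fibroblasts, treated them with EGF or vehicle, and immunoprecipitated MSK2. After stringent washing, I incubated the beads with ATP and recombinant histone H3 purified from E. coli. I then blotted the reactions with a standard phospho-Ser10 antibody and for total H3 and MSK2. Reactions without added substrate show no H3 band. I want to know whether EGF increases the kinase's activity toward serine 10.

Your standard antibody is suitable. Trouble arises with histones taken from starved fibroblasts, where the EGF response can sit on tails dimethylated at lysine 9 and escape many phospho-Ser10 antibodies. Experience with that differs among labs, so check with a validated H3K9me2S10ph antibody alongside if you ever blot cellular histones. Your substrate, however, was made in E. coli and has no lysine-9 methylation, and the reaction supplies no methyl donor. The obstructing modification is absent.

Proceed as for any kinase assay. Choose an incubation time over which product accumulates linearly, and keep the bands within the antibody's linear range. Include a control IgG pulldown and a reaction without ATP. Subtract background, divide phospho-Ser10 by total H3, and correct for the amount of MSK2 recovered. Then divide each value by the vehicle mean, treating independent cultures as replicates.

A reproducible increase means that the MSK2 precipitated from stimulated cells has more activity toward serine 10, and you can report it that way.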